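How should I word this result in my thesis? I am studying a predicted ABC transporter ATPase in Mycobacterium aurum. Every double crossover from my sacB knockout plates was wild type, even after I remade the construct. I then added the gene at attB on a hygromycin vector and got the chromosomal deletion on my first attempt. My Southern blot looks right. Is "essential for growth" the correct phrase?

**Best answer:** Not yet. A healthy null can be missed because it rarely arises, is outcompeted or dies on sucrose. Transform your deleted strain with an empty kanamycin vector for the same attB site, alongside an equal amount carrying the gene. Select on kanamycin only, wait for slow growers, and screen for hygromycin sensitivity. Confirm gene loss by PCR and Southern blot, then compare verified swaps per microgram. Similar yields mean the gene is dispensable under those conditions, and you have your mutant. Swaps with only the gene-carrying vector support "essential". If both fail, you cannot tell.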